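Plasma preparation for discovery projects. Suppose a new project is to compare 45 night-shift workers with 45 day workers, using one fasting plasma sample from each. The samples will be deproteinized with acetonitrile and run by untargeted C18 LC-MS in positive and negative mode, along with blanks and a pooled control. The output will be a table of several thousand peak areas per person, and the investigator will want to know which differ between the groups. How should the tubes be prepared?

Plasma peak areas depend on whether the sample is acidified before its proteins are precipitated. With 1% formic acid present beforehand, average signal is higher in both ion modes, and repeat extractions agree more closely, especially in positive mode. Skipping the acid yields a few more features at the cost of fainter, less repeatable measurements, which makes modest group differences harder to see.

1. Assign one extraction to the entire project. If night workers were prepared one way and day workers another, the preparation could not be separated from the effect of shift work.

2. Aliquot 50 µL of each plasma, of the pool for each control, and of water for each blank. Controls and blanks only represent the samples if they receive the same handling.

3. Add 5.6 µL of 10% aqueous formic acid to each tube and mix. This is the critical step, and it gives 1% (v/v). Measure it carefully, since the benefit sets in at that concentration. Stronger doses up to 5% do no better.

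4. Work in sets small enough that every tube spends an equal time in acid. Otherwise, position in the rack becomes a difference in treatment.

5. Add four volumes of cold acetonitrile and vortex to bring down the protein. Keep this separate from step 3, because premixing the same dose of acid into the solvent controls variability slightly less well.

6. Chill for 30 minutes, then centrifuge for 15 minutes at 16,000 × g and 4 °C. This lets the precipitate form and packs it into a pellet.

7. Transfer the supernatants to vials. If a tube missed step 3, extract a fresh aliquot. Acid added to the vial recovers only some of the precision and none of the signal gain.

8. Confirm on the bench sheet that all tubes received acid before solvent, then queue them in random order so that instrument drift does not follow the groups.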